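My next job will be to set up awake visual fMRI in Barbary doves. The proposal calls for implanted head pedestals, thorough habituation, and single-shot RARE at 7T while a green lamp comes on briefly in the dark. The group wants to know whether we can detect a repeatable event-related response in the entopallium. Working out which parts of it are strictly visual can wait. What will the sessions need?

My first thought is to show the lamp and allow nothing that moves the beak. But that could leave me scanning a bird with its eyes shut, since habituated pigeons can look as though they're asleep in a dark bore. And in pedestal-fixed pigeons, drinking makes little difference to head motion or temporal signal-to-noise with this sequence and field. I can't assume either for doves, so I'll start from the pigeon procedure and check it.

1. I'll habituate the doves for about three weeks, then film light-only runs. If their eyes stay open and responses are steady, I need no water restriction.
2. If they doze, I'll seek ethical approval for a night without water, with veterinary advice for these smaller birds.
3. I'll secure the pedestal with the lower jaw free, and track drinking with a piezoelectric jaw sensor plus a reference sensor.
4. Every 2 s light will bring a sip, with no response required, and then 28 s of darkness. The pigeon starting dose is 0.2 ml offered for 1 s. Over 150 trials that is 30 ml, so I'll scale it down.
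5. In a pilot, I'll compare head motion and temporal signal-to-noise during drinking and rest. I'll also watch the eyelids, because water isn't a proven way to keep even pigeons awake, and include water-only trials to look for its own signal.
6. I'll collect five runs of 30 trials, finding the responsive entopallium in the first and measuring it in the other four. Pigeons give around 1% at about 5 s, which is my rough guide.

I'll stick to RARE, since jaw movements can disturb the field in echo-planar imaging even with a motionless head. Neither the jaw trace nor my choice of a visual area entitles me to call the signal purely visual. If dozing doves pass the pilot, I'll scan them with sips and write up a light-plus-water response.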